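A hasty reader of a dopamine transporter scan might take high binding in a small-headed patient as reassurance. Scaling to a template leaves that patient's striatum oversized, so a fixed count of the brightest voxels samples only its core, and disease can be hidden. More generally, a score can reward a trait that nobody meant to measure.

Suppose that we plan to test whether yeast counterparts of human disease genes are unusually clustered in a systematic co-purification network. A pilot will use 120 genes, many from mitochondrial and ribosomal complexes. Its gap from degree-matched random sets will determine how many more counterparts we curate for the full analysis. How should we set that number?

The sample size will rest on a gap between groups that differ in more than one way, so it will inherit any contribution from the unintended difference. Clustering is our binding score, and complex membership is our head size. We should suspect an inflated pilot effect, which would leave the full analysis too small to detect a real disease association. This needs testing in yeast, and there is no geometric correction like the one for scans.

Disease genes concentrate in functions with their own topology, regardless of systematic screening or degree matching. Size the project against controls of equal functional composition:

1. Choose several dozen broad process terms, omitting electronic and interaction-derived annotations.
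2. Draw 120 annotated genes with no disease counterpart.
3. Because annotations overlap, swap genes singly, keeping changes that reduce the summed squared differences in term counts, until these plateau.
4. Repeat independently for 1,000 sets.
5. Calculate the number needed from the remaining gap and its uncertainty.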